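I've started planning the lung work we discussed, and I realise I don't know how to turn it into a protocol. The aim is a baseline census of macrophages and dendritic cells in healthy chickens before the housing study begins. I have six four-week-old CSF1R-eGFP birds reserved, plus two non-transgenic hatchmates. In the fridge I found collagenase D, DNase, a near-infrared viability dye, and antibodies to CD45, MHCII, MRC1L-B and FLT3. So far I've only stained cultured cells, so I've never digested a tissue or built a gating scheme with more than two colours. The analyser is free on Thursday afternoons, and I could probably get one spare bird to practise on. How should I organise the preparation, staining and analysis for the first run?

Use the spare bird to rehearse the digestion and titrate antibodies, then run three transgenics and one hatchmate on each of two Thursdays. Allow five hours for preparation.

- Perfuse with cold PBS through the right ventricle after culling, ease the lungs from the ribs, weigh and mince.
- Digest each lung in 5 ml RPMI with 1 to 2 mg/ml collagenase D and 0.1 mg/ml DNase, shaking for 30 to 45 minutes at 37°C.
- Stop with cold PBS containing 2% serum and 2 mM EDTA, and strain at 70 µm.
- Spin over Histopaque 1.077 (400 g, 20 minutes, room temperature, brake off), since nucleated erythrocytes resist lysis. Wash and count the interface.
- Stain a million cells with viability dye in PBS, block with 5% chicken serum, add antibodies for 30 minutes on ice and wash twice. Avoid FITC and APC-Cy7, and check whether you need secondaries.
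- Bring single stains and fluorescence-minus-one controls for FLT3 and MRC1L-B. Use hatchmate cells for autofluorescence and unstained transgenic cells for GFP compensation.

Run unfixed, collecting at least 200,000 live CD45-positive singlets. Plot FLT3 against MRC1L-B for all of them. Dendritic cells should be FLT3-high and MHCII-high, and macrophages MRC1L-B-positive with little FLT3. Heterophils can be GFP-dim but lack MHCII.

Don't gate on GFP first, as roughly a fifth of splenic conventional dendritic cells can be GFP-negative or low in this line. Lung may differ, so check GFP within each bird's dendritic cell gate, setting the boundary with the hatchmate, and count both fractions.

Report percentages of CD45 and cells recovered per gram. Stain some spleen during the rehearsal, as it helps locate the dendritic cell gate.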